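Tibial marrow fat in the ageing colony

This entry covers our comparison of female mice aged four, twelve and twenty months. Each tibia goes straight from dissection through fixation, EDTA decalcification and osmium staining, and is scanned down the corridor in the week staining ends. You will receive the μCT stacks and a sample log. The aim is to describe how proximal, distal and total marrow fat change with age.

Use the standard analysis on the full set. Marrow loss through a ruptured proximal cortex is a concern in tibiae that have been stored for years and flown, although the evidence does not establish either as the cause. In such material, proximal and total fat can read low despite good distal staining, and those results must come from intact bones. Our tibiae are processed at once and scanned here, so there is no reason to plan exclusions or a separate analysis of ruptured bones.

1. Copy the dissection date, scan date and staining batch into the results sheet. This lets you distinguish a batch difference from an age difference.
2. Ask a colleague to code the files. Knowing an animal's age could influence where you draw boundaries.
3. Set the contrast to show the cortex, and outline the marrow cavity as you move through the slices. Decalcified bone is faint, and stained fat outside it must stay out of the measurement.
4. Mark the proximal region from the growth plate to the tibia-fibula junction, and the distal region below it. These sites differ in fat content and may change differently with age.
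5. Apply the same osmium threshold inside every cavity. Adjusting it for individual bones would introduce artificial differences.
6. Multiply the count of voxels above threshold by the voxel volume to obtain fat volume. Add the two regions for the total, since together they cover the cavity being measured.
7. Calculate fat percentage as 100 × fat volume / marrow volume. Cavity size changes with age, so report both volume and percentage.
8. Keep bones with little proximal stain. Young mice often have little fat there, and these low values are real measurements.
9. Decode the files and compare ages for each region, using analysis of variance if its assumptions hold. Show individual values, confidence intervals and sample sizes so that readers can judge the spread.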